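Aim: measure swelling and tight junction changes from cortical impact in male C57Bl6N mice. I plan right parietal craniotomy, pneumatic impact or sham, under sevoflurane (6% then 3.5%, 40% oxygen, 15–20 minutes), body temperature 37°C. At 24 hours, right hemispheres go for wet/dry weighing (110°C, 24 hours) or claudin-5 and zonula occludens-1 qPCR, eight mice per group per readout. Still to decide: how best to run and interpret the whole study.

Sevoflurane can itself affect the blood-brain barrier, but a 15–20 minute exposure should leave little effect a day later compared with a contusion. Shams also receive the same anaesthetic, so it cannot by itself create a difference between groups. I'll keep the design, randomise mice, match anaesthesia times and code the samples. Hemispheres will be weighed immediately, with percentage water calculated as 100 × (wet − dry)/wet. I expect roughly 78–79% in shams and about one to three points more after impact. Claudin-5 and zonula occludens-1 will be normalised to injury-stable reference genes. Differences from sham can then be read as impact-induced oedema and altered tight junction transcript levels.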